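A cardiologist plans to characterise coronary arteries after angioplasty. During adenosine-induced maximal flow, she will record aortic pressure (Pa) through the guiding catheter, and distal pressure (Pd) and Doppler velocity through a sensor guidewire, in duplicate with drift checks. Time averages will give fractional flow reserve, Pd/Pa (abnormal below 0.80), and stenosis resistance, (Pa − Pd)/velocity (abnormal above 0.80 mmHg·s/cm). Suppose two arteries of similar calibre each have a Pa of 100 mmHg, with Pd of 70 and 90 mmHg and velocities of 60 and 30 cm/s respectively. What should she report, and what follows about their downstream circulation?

I start with blood leaving the aorta at 100 mmHg and losing pressure across the treated segment. The first artery loses 30 mmHg at 60 cm/s, giving a fractional flow reserve of 0.70 and a stenosis resistance of 0.50 mmHg·s/cm. The second loses 10 mmHg at 30 cm/s, giving 0.90 and 0.33.

Could the first artery's disagreement merely reflect using a ratio in one index and a difference in the other? With Pa identical, ratio and difference carry exactly the same information. What separates the indices is velocity, since fast flow produces a large drop across even a modest resistance.

The remaining pressure is spent in the microcirculation, whose resistance I estimate as Pd/velocity: 1.17 and 3.0 mmHg·s/cm. Some pressure is left over in the veins, but subtracting roughly 5 mmHg gives 1.08 and 2.83, preserving the contrast. Blood could also leave through side branches or arrive through collaterals, and velocity is not volume flow. With similar calibres and sensible sensor placement, though, these effects are unlikely to explain a 2.6-fold difference.

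I would report the first artery as discordant, with abnormal fractional flow reserve but normal stenosis resistance, and the second as normal on both. The first supplies a low-resistance, well-dilating bed whose high flow magnifies the gradient. The second has about 2.6 times the downstream resistance, compatible with microvascular impairment, which limits flow and flatters its pressure ratio. Its 0.90 therefore does not establish healthy perfusion.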